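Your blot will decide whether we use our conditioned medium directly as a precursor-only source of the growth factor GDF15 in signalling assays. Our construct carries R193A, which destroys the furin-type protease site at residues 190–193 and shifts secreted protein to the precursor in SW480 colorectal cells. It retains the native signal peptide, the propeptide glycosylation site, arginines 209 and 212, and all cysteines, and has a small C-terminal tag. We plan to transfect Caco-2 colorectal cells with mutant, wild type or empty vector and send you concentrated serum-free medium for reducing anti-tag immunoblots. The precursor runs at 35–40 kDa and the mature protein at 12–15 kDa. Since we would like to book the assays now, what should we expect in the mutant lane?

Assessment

Secretion itself should be fine. Your construct keeps its signal peptide, glycosylation site and cysteines, and the mutant already leaves SW480 cells, so there is little reason to expect an empty lane from misfolding. Arginines 209 and 212 have the spacing of a minimal furin site, but they flank two disulfide-bonded cysteines in the folded mature domain. A protease needs an extended, accessible chain, so I would discount cleavage there.

The linker around your mutation is more troubling. R193A removes an arginine needed for furin recognition, but leaves those at 190, 192, 194, 196 and 198 in a stretch that is normally accessible to proteases. Trypsin-like enzymes can cut after a single arginine, and Caco-2 cells express such enzymes, including matriptase at their surface. Serum-free collection also removes the protease inhibitors that serum supplies. Your SW480 result shows that the mutant largely escapes that line's enzymes, but a shared colorectal origin does not guarantee the same protection in Caco-2. A cut anywhere in this stretch would leave the tag on a fragment within about a kilodalton of normal mature protein, so it would also run at 12–15 kDa.

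There is also what my blot cannot see. Caco-2 cells can make their own GDF15, which would be processed normally and carry no tag. Even a clean mutant lane could therefore come from medium containing mature growth factor, and a small amount could account for a signal that you attributed to precursor.

Expect a 35–40 kDa band, probably enriched relative to wild type, with a real risk of a mature-sized band beneath it. I think a mixture is more likely than precursor alone, though I cannot predict the proportions. Please hold off booking assays that depend on precursor-only medium until we have the blot, and send enough of all three samples for me to probe in parallel with an antibody against mature GDF15, using a recombinant standard to establish the detection limit.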